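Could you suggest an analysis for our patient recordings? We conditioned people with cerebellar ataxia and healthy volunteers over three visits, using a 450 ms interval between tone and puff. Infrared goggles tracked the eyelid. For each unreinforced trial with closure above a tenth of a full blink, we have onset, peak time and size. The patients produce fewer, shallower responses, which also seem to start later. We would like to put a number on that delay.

First find out whether the delay holds between blinks of equal size. Your cutoff lets through little lid movements unrelated to the tone. In people who condition poorly, these account for more of the scored trials and drag average onset and peak toward the middle of the scoring window, even if the learned blinks are punctual.

Graph size against each latency for patients and volunteers. Learned blinks should peak in a cluster near 450 ms, while incidental movements form a low, wide band.

Then make this your main analysis, once for onset and once for peak:

`latency ~ diagnosis + amplitude + factor(visit) + (1|person) + (1|person:visit)`

Enter raw trial amplitudes, since subtracting each person's or group's mean would leave the group difference uncorrected. Use a spline if the trend curves. If the groups share few blink sizes, the correction cannot be trusted.

Finally, have someone blind to diagnosis choose a cutoff above the low band, and refit. A delay that survives among large, comparable blinks supports impaired timing, whereas one that disappears may reflect weak conditioning. Present the model without amplitude too, since ataxia could alter size and timing together.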